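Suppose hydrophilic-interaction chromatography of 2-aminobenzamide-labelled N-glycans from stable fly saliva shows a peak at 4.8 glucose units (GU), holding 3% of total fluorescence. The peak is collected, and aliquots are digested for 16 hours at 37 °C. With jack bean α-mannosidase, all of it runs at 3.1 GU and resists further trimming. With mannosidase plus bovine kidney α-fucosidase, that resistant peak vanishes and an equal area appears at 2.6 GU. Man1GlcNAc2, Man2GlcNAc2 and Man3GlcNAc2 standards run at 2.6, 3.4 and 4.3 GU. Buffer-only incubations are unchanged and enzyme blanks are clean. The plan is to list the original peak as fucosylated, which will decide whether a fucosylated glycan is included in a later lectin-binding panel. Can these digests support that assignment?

Mannosidase moves the peak from 4.8 to 3.1 GU, a loss of 1.7. That matches the interval between the Man3GlcNAc2 and Man1GlcNAc2 standards, so I read it as removal of two mannoses. Both the starting peak and the product sit 0.5 GU above the corresponding standard, suggesting one small substituent carried through the digest. Adding fucosidase removes that increment and leaves a product at the Man1GlcNAc2 position.

Could the resistant peak simply reflect incomplete mannose removal? Man2GlcNAc2 would run at 3.4 rather than 3.1, and the product resists further trimming. That resistance makes sense if only the β-linked mannose remains.

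I should also consider a side activity in the fucosidase, since clean enzyme blanks exclude fluorescent contaminants but not other enzymes. An extra GlcNAc could add about 0.5 GU and be removed by contaminating hexosaminidase. However, an antennary GlcNAc would protect the mannose beneath it, leaving a product larger than Man2GlcNAc2, which cannot fit 3.1 GU. If the mannosidase preparation removed that GlcNAc itself, it would reach 2.6 without fucosidase. Core xylose would require both a modification that flies are not equipped to make and enough contaminating xylosidase to remove all of it, so it is a poor competitor.

Could the 2.6 GU peak come from something else? The original peak is only 3% of the total, but it was collected before digestion, all of it moved to 3.1, and an equal area then appeared at 2.6. A minor co-collected glycan cannot account for that. Unchanged buffer incubations exclude spontaneous breakdown over 16 hours.

That leaves linkage, because insects can carry both α1,3- and α1,6-linked core fucose. Resistance of core α1,3-fucose to the bovine enzyme would complicate a negative result, but here removal is complete. The susceptibility and small shift favour α1,6, and the label “fucosylated” does not depend on proving it.

The digests support the assignment, with Man3GlcNAc2 bearing one core fucose as the likely structure. I will list the peak as fucosylated and include a fucosylated glycan in the lectin panel as planned.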